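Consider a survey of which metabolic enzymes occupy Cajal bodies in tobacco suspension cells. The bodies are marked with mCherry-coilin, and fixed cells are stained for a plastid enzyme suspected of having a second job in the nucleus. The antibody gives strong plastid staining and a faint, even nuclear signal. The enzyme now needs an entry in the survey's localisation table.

Enter "undetermined" until this antibody has stained Cajal bodies known to contain the enzyme. Bright plastids, or successful coilin staining, cannot exclude hidden enzyme epitopes inside the bodies. How often such blindness occurs is unknown.

To check, replace the enzyme's transit peptide with GFP, preserving the epitopes, and express it in the marked cells. Repeat the same staining, read in far-red, and verify that diffuse fusion is recognised. Change the entry to "no detectable enrichment" only if GFP concentrates in Cajal bodies and the antibody signal rises with it.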